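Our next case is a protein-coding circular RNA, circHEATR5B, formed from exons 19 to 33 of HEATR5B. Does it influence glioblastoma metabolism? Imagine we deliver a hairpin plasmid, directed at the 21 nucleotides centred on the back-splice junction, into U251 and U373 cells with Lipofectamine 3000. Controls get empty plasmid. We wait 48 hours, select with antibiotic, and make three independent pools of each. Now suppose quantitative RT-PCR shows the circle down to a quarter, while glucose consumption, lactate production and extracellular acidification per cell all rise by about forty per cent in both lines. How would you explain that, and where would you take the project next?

The first thing to weigh is whether the hairpin also silences linear HEATR5B, which contains the same exons. A centred 21-nucleotide guide matches only about 10 or 11 bases at either exon end in the linear message. Efficient Argonaute cleavage needs pairing through and beyond the centre, roughly 15 or more bases, so substantial loss of the full-length protein is unlikely.

Empty plasmid also leaves effects of the hairpin itself uncontrolled. Saturation of the microRNA machinery is most plausible during the initial high-copy transfection, and should ease over roughly one to two weeks of selection. Repression through the seven-base seed would persist and could recur in both lines. Such effects are usually modest per transcript and would have to happen to raise glycolysis appreciably, so they are a secondary explanation that a rescue can settle.

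The timing and sizes fit a real effect. Even a stable circle is diluted by division every day or two, so selection allows ample time for it and its protein to fall. Each glucose yields at most two lactates, and matching 40% increases suggest greater flux with a similar share going to lactate. Acidification largely reflects that same export. Running out of glucose would tend to compress the difference.

The likeliest explanation is that circHEATR5B restrains glycolysis in these cells, and removing three quarters of it eases that restraint. I would next confirm this with a shifted junction hairpin and a non-targeting hairpin, measuring linear HEATR5B alongside. Then compare rescue by a hairpin-resistant circle, the same circle with its start codon disabled, and the protein expressed from a linear construct. Rescue by the first and third alone would implicate the protein. Oxygen consumption would show whether the extra glycolysis compensates for impaired respiration, and the protein's binding partners would then guide the mechanistic work.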